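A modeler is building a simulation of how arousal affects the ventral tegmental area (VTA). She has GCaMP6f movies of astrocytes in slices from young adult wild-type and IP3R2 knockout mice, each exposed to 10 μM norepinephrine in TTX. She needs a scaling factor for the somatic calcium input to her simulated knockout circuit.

These signals arise when α1 receptors trigger IP3 production, releasing stored calcium. Deleting IP3R2 removes one release route, but VTA astrocytes can retain others, probably other IP3 receptors. The factor therefore need not be zero.

Write each trace as F(t) = F0[1 + s(t)] + noise. A responder count asks only whether s clears the noise. Shrink a large s to a third and it usually still does, so counts would suggest a factor near one.

Instead, recover s = (F − F0)/F0, holding F0 at its pre-drug mean. Set onset where the whole field exceeds baseline by two standard deviations. Over the next minute, take each soma's maximum and integral, then divide knockout means by wild-type means. Plausible ratios are a third for height and a half for area. Model shape too, since plateaus can replace oscillations.

These ratios require a real denominator. Although this dose can recruit nearly all wild-type somata, labs disagree for unknown reasons, and knockout evidence is thin. Verify the wild-type response first, then derive the factors from these movies.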